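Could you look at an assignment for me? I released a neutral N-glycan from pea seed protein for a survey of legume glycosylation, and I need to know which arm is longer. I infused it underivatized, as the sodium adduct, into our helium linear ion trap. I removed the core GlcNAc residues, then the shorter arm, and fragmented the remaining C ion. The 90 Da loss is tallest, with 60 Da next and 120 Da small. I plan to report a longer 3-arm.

Hold that assignment, because a longer 6-arm also fits. A 1→6-linked reducing mannose normally loses 60, 90 and 120 Da at about 5:3.5:1, but gives about 4:6:1 when its 3-arm was removed last. Assign 1→3 only if the 90 Da loss is at least five times each of the others.

Return to the intact glycan, remove the shorter arm first and the core last, and fragment again. A shift to about 5:3.5:1 supports a longer 6-arm. These ratios have had little testing, so confirm them on your trap with a known standard.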